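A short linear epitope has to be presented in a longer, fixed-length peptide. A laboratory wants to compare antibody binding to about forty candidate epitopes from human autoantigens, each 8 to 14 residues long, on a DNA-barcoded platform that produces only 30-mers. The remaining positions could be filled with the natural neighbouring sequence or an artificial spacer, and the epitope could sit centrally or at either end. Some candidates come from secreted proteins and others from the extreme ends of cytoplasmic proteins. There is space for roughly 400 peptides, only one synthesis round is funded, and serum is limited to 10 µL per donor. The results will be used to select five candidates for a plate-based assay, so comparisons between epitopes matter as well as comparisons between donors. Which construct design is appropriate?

Use a centred epitope in a common artificial spacer as the main comparison, and include natural-flank versions of every candidate. The common spacer makes epitopes more comparable, while natural flanks reveal context dependence but can introduce additional epitopes. Padding and register alone can shift an intact epitope's score severalfold in either direction, so each candidate needs several contexts.

I would allocate nine peptides per candidate, giving 360:

1. Three centre the epitope in a flexible, glycine- and serine-rich spacer, using different DNA encodings to expose tag effects.
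2. One centres it in a second, unrelated hydrophilic spacer to detect junction effects.
3. Two place it at either end of the main spacer to test position dependence.
4. Two use natural sequence, with the epitope in different registers.
5. One contains a scrambled epitope in the main spacer as a negative control.

Use the remaining 40 for spacer-only controls, unrelated negatives and common viral epitopes as positives. Avoid cysteine in the spacers, because in PepSeq-type assays adding a lone cysteine tends to lower enrichment even far from the epitope. Native cysteines may not behave the same way, so keep them but flag those constructs, and check whether they score below the candidate's cysteine-free versions where available.

For secreted proteins, take flanks from the mature chain, excluding signal peptides and propeptides. Epitopes that depend on glycosylation or native disulfides may be missed. For epitopes at a protein's extreme end, preserve that end and extend inward only, treating this version as the main construct. Check which end carries the DNA and whether any constant residues are added. A C-terminal linkage blocks the natural carboxyl group, so such candidates need testing as synthetic peptides with a free C-terminus before being rejected.

Run duplicates at about 1 µL of serum per reaction, subject to the platform's validated input, with healthy donors and buffer-only wells on every plate. Reserve at least half of each sample for the plate assay, where 2 µL provides 200 µL at 1:100.

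Rank candidates by input-normalised enrichment, separation of patients from controls and consistency across constructs, rather than by the single highest score. Treat differences between epitopes that are smaller than the spread across their own constructs as ties. Order the final five in the context that worked, with biotin on the end that tolerated extension.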